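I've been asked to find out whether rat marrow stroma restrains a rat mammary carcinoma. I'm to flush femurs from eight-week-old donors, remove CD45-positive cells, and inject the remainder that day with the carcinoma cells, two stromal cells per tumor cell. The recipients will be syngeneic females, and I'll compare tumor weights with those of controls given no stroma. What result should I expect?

The whole answer will hang on a single large dose. That is a fair test only if anything a few cells can do, many will do at least as well. Living preparations don't always oblige, and when they don't, the biggest dose can be the least informative.

I know that this can happen with fresh mouse marrow stroma and melanoma. Suppression that is plain at a stromal-to-tumor ratio of 0.1 can dwindle at 1 and vanish at 2, for unknown reasons. My ratio sits at that inactive end. I might therefore see matching weights and dismiss rat stroma wrongly. This is only a suspicion, since I'm changing both species and tumor, and even the mouse findings vary among laboratories.

So I'll titrate afresh. I'll hold the carcinoma inoculum constant and use ratios of 0, 0.1, 1 and 2, adding 0.03 if animals allow. The main comparison will be 0.1 against no stroma. If rats share the pattern, the low dose should give the lighter tumors, and I'll confirm that with a separate preparation before reporting it.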